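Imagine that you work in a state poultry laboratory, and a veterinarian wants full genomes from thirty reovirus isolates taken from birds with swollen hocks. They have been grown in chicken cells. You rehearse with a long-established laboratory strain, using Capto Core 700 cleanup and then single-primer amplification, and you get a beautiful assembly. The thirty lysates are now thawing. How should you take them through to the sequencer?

Add a step, because your rehearsal probably flattered you. Culture-adapted virus can sequence well where field isolates give only about 1–5% viral reads. Large host RNA apparently slips past the resin, and amplification cannot overcome it. So, after extraction and before reverse transcription, hybridize DNA probes to chicken 18S, 28S and mitochondrial RNAs. Digest with RNase H, clear the probes with DNase I, and clean up on beads. You will usually get more than half viral reads. That estimate rests on limited evidence, so map a pilot of your own isolates before pooling.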